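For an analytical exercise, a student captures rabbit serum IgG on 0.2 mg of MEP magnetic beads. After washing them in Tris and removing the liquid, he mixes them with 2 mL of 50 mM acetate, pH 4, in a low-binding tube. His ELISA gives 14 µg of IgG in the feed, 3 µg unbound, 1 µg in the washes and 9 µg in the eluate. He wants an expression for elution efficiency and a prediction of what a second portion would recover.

Conservation of mass puts 14 − 3 − 1 = 10 µg on the beads, so the efficiency is f = 9/10.

Suppose that antibody retained per unit bead mass equals K times its dissolved concentration. The ratio of retained to dissolved antibody is then Kc, where c is bead mass per liquid volume. Hence (1 − f)/f = Kc, and f = 1/(1 + Kc).

When c reaches tens of milligrams per milliliter, weak acetate can leave most antibody bound, and raising it to about 0.5 M becomes worth some loss of purity. Here c is only 0.2/2 = 0.1 mg/mL. The buffer is in large excess, and there is little surface to hold the protein. He should carry on with the ordinary 50 mM eluent.

A second identical portion would release the fraction f of what remains, giving 10 × (1 − f) × f = 0.9 µg. That small gain would double his pooled volume.

The partition model is approximate, and MEP results differ from lab to lab, so he should check the prediction by assaying a second eluate separately.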